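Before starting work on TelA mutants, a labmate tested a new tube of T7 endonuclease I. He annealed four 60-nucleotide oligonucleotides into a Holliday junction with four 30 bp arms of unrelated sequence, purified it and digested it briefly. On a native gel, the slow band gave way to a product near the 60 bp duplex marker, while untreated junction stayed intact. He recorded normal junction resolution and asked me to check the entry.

The size of a junction's digestion products reflects how many arms remain together. Cuts in two opposing strands leave pairs of arms, whereas cuts in all four release individual arms averaging half that length. Individual arms are the likely main products when a hyperactive TelA mutant has formed the junction at an inverted repeat, sometimes even when the repeat's centre is asymmetric.

His junction was annealed from oligonucleotides and has four unrelated arms. It is an ordinary asymmetric junction, so the standard two-strand prediction applies, whatever he plans to study next.

The calculation is simply to add adjacent arms. Either pair of opposing cuts gives two nicked duplexes of about 30 + 30 = 60 bp. These should run near the 60 bp marker, which is where he found his product. The untreated lane shows that the conversion required the nuclease.

I agreed with his entry. He has no reason to expect a dominant 30 bp band or to adjust the digest, and he can go ahead and use the enzyme.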